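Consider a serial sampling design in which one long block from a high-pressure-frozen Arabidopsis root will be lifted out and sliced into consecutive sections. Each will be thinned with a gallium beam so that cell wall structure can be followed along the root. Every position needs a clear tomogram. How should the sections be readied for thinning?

**Will a gentle face polish suffice?**

No. With the tops bare, it leaves too much curtaining, or streaking along the milling direction, in root sections.

**What should be tried instead?**

Cap the tops with organometallic platinum, polish at 1 nA, then coat the faces. Together these steps give continuous protection and minimal curtains.

**What should precede the real series?**

Because success varies between laboratories, compare spare sections prepared this way with neighbours polished at 1 nA before capping. Cap first if that proves smoother, and use either order if both are smooth.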